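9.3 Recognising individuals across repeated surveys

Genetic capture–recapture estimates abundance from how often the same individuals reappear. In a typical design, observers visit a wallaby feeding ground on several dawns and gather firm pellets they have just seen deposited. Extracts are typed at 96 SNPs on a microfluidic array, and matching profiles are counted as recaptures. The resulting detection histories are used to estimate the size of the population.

Profiles can be matched only at loci called in both samples, and an array, like a sequencer, needs adequate host DNA to make a call. Much is therefore decided at collection. Although host cells coat the pellet, freezing it whole for later shaving may sacrifice more than half the loci, making recaptures hard to recognise.

The better practice is a surface wash. The collector places a fresh pellet in a wide tube with the extraction kit's starting volume of lysis buffer, shakes it and withdraws it intact. Passive soaking is a poor substitute. The wash is kept cold, frozen promptly at −20°C and transported frozen. Within a month, the liquid alone is taken into the kit's first step.

Shaking should be standardised so that sample quality does not vary between visits. Quality is expressed as uncalled loci over panel loci, with particular attention to the fraction of samples fit for matching.

Because the supporting evidence is confined to fresh koala pellets in a humid climate, a new species or platform calls for a pilot measuring both missingness and agreement between replicates.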